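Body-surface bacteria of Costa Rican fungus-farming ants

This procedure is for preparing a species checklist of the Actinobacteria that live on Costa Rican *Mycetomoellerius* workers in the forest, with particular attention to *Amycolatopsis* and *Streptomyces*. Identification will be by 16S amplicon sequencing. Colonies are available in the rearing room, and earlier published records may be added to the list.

1. **Preserve newly emerged workers and foragers at the nest.** Rearing-room ants could add genera that do not belong on the checklist. In Panama, *Amycolatopsis* appears repeatedly on the propleural (chest) plates of captive *M. zeteki* but is not found on wild workers' plates. *Streptomyces*, known from captive fungus farmers, is also missing from field plates. Whether Costa Rican ants behave alike is unknown, so take the same care.

2. **Dissect plates and guts into separate tubes.** A whole-ant extract cannot distinguish surface bacteria from internal ones.

3. **Sequence both directly, alongside blanks.** Culturing distorts natural abundance, and blanks expose contamination.

4. **Record negative plates as "not detected."** Sparse cells or growth elsewhere on the body can be missed.

5. **Admit published records only if they come from sequencing the cuticles of freshly collected field workers.** Other records may describe captive or gut bacteria.

List a genus as a natural surface associate only when field cuticle samples support it.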